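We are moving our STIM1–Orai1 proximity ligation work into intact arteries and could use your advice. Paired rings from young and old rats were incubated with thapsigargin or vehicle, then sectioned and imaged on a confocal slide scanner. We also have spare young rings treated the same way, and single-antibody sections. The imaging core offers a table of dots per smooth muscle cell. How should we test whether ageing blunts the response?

Use the spare rings to select your endpoint before comparing ages. Clustering after store depletion may yield bigger dots without extra ones, so the core's table could miss a real response. Experience varies between labs, with no tested explanation, which makes your own check essential.

Request per-cell count, integrated intensity and mean dot area (summed area divided by count), with matched amplification, one threshold from the single-antibody sections, and object splitting disabled. Keep the measure that most dependably separates treated from vehicle rings. Then compare its within-animal change between ages.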